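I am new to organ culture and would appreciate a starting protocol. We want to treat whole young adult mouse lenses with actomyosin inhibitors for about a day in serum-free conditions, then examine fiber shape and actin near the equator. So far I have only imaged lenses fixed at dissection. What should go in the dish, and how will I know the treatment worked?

Your most important choice is to use only 1 ng/mL FGF2. Explant differentiation recipes call for about a hundredfold more, but even 5–25 ng/mL can obscure drug effects by reducing protrusions and tightening tip packing.

1. Add that FGF2 to M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.
2. Add 40 µM (S)-nitro-blebbistatin or matched DMSO, up to 0.2%. Do not round up to the customary 50 µM, which leaves fibers looking abnormal.
3. Incubate for 24 hours at 37°C in 5% CO₂.
4. Fix for three hours to overnight in 10% neutral buffered formalin. Stain overnight at room temperature with phalloidin and Hoechst in PBS containing 1% Triton X-100.

The doses are only loosely established, so use your uncultured lenses as the standard. Vehicle lenses should preserve both the smooth hexagonal bases at the fulcrum and the lamellipodia farther back. Otherwise, test FGF2 at 0, 0.5, 1 and 5 ng/mL. Once controls match, shorter fibers with apically shifted nuclei indicate successful inhibition.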